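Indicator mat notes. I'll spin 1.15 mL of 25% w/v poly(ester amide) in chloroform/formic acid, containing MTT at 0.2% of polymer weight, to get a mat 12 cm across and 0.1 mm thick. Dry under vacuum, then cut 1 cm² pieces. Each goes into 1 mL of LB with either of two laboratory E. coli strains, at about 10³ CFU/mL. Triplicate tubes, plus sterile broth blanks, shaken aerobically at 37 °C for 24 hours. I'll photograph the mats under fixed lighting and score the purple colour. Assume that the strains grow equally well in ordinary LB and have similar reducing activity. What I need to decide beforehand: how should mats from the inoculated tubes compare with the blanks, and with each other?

Mats from the inoculated tubes should turn purple, to a similar degree for both strains, while the blanks stay near their original off-white or pale yellow.

Living cells reduce MTT to insoluble purple formazan, which deposits on and among the fibres. Sterile LB should reduce very little of it.

MTT can inhibit bacteria, so is there enough here to hold them back? The solution contains about 290 mg of polymer and 0.58 mg of MTT. Spread over 113 cm², that is roughly 5 µg per piece, or 5 µg/mL if it all leaches out. This is about a hundredth of the usual viability assay concentration and too little to suppress the culture appreciably. Levels at the fibres will initially be higher, but cells in the broth can multiply freely without attaching.

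Both cultures should therefore reach roughly 10⁹ CFU/mL well before 24 hours. With matched reducing activity and the same small supply of dye, the two strains should earn about the same colour score, clearly above the blanks.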